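When is it safe to borrow a baseline? Researchers screen anxiety drugs by seeing whether mice bury fewer marbles. Ordinary mice bury about half of those offered, but nursing mothers with their pups bury almost none. An experiment planned around the ordinary figure leaves a drug no room to show an effect.

Cholesterol researchers face something similar. With human serum, a transporter called ABCA1 handles a substantial share of the cholesterol leaving stimulated immune cells. Expecting that share with mouse serum overshoots severalfold, possibly because mice have less of the particle that accepts its cargo.

In both cases, a number belonging to one group is mistaken for a property of the test.

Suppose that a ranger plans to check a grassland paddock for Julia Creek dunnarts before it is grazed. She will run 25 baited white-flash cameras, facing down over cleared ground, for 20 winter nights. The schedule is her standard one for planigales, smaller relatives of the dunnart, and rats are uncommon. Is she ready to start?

Her schedule also belongs to another group. Planigales supply the expectation, as ordinary mice and human serum did, and any shortfall in dunnart visits will look like an empty paddock.

The size of that shortfall has to come from fieldwork. These cameras can photograph planigales readily while detecting resident dunnarts about a tenth as often per night as box traps. Her chance of a record might be just one in four.

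She should therefore revise the plan. Experience elsewhere is mixed, so she should first alternate both methods on occupied ground, removing camera bait while trapping. Unless that favours cameras, she should set 100 box traps, 50 m apart, for seven nights, and accompany any blank with a detection probability calculated from the dunnart's own rate.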